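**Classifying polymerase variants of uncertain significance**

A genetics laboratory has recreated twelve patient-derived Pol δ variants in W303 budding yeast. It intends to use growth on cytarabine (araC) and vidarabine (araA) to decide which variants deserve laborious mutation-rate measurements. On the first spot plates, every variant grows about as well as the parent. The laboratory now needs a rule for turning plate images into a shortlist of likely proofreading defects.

Growth on an ara nucleoside reports on a polymerase only after the cell has phosphorylated the drug, and yeast performs the first phosphorylation poorly. A shortlist drawn from these plates would therefore miss defective variants.

Rebuild the panel in a parent expressing two human enzymes from LEU2: adenosine kinase (ADK) for araA and deoxycytidine kinase (DCK) for araC. Make the strains prototrophic and use defined agar without thiamine, adenine, uracil or leucine. Native transport is adequate there, so pairing a foreign transporter with DCK would spend a gene on entry while risking weak araA activation.

Starting near 10–20 μM, find a dose of each drug that spares the engineered parent but inhibits a known Pol δ proofreading mutant with the same construct. Include a kinase-free control, spot threefold dilutions and observe for five days.

Shortlist variants that grow worse than the parent on ara drugs, yet match it on gemcitabine and on blots for both kinases. The pair is known to suffice in W303, so recheck the controls before changing background.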